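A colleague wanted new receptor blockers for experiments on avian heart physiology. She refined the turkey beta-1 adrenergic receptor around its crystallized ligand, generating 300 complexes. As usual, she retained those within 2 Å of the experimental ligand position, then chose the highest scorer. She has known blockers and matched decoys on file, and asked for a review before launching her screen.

Your 2 Å cutoff may have removed the best model. New compounds encounter only the vacant site, and one molded around a reversed ligand may suit them well. Your near-native choice could even underperform the crystal.

Return to the unfiltered set and take the top 25 by combined docking and protein quality. Group them into a handful of clusters by interaction fingerprint, meaning which residues make which contacts. Benchmark each group's leader, lone members included, alongside the crystal for early retrieval of blockers over decoys. Verify the winner with blockers set aside beforehand.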